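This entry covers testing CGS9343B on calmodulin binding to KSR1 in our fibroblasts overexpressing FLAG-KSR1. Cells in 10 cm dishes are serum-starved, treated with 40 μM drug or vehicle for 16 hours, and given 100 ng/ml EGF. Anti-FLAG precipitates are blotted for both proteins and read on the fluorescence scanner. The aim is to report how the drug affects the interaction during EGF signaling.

Reading only the EGF lanes would wrongly suggest that the antagonist promotes binding. Expect EGF to remove nearly all bound calmodulin within minutes, and the drug to prevent that loss without shifting the baseline.

1. Lyse and wash in 1 mM calcium, with a 1 mM EGTA control, because chelation abolishes binding. Calcium does not undo the EGF effect during precipitation.
2. Sample drug-free cells at 0, 1, 5 and 10 minutes to establish when release is complete.
3. Prepare both pretreatments with and without EGF on three separate occasions. Resting lanes distinguish retention from increased binding.
4. Divide calmodulin by KSR1, scale to resting vehicle, and subtract resting from stimulated. Full release gives about −1, and full blockade about 0.
5. Verify viability, protein levels, resting MEK and ERK binding, and receptor activation to exclude toxicity or an upstream block.
6. Assay membrane and cytoplasmic ERK separately, because retention can accompany reduced membrane signaling.
7. Repeat with an unrelated antagonist and endogenous KSR1, because support comes from one drug and one overexpressing line.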